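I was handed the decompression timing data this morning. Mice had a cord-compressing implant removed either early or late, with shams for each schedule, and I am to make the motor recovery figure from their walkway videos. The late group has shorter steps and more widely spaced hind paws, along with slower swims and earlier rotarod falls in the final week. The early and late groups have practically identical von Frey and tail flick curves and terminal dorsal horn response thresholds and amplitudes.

Before plotting, I want to know whether these steps can stand for motor recovery. They would be doubtful if delaying surgery had left one group more sensitive, since a mouse that hurts can walk badly while retaining plenty of strength. I would then rank the groups by their swimming and rotarod results and describe gait separately.

But sensitivity is the same on both schedules. I also needn't worry that weakness is hiding a difference by limiting withdrawals, because the dorsal horn recordings require no movement and they match too. With both performance measures following the footprints, I can do the ordinary analysis.

I'll mask the group labels, keep the steady crossings, and calculate one mean stride length and hind paw spacing per mouse per session. I'll plot these against the matching shams and estimate the effect of timing with a mixed model that includes mouse as a random effect. If the estimates bear out the pattern, my caption will say that motor recovery was poorer after late decompression, with one sentence noting the comparable sensory results.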